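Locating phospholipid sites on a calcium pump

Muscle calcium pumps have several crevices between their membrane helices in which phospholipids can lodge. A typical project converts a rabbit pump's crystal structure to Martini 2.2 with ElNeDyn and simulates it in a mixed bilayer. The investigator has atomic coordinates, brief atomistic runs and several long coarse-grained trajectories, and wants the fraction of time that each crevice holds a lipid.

An occupancy is meaningful only if the crevice retains its proper lining. Elastic networks maintain backbone geometry while allowing a buried side chain to turn outward, where it may exclude lipids or attract them. Neither low backbone RMSD nor agreement between replicas rules this out.

For every large residue bordering a crevice, monitor the distance x between its terminal bead and a core backbone bead. Compare this with x₀ from the mapped crystal structure. Sustained lipid exposure is considered artificial when experimental structures and atomistic runs agree on an inward orientation.

Correct only such residues, by imposing V = ½k(x − x₀)². A starting stiffness is k ≈ RT/σ², with σ the atomistic standard deviation, and any tuning should target orientation alone. The simulation is restarted from the native arrangement, and the restraint remains active to the end of production. Verify the orientation, present occupancies with and without correction, and confirm that remote sites change little.

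This artifact is established for one position in one transporter family. Its frequency elsewhere is unknown, which is why inspection precedes restraint.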